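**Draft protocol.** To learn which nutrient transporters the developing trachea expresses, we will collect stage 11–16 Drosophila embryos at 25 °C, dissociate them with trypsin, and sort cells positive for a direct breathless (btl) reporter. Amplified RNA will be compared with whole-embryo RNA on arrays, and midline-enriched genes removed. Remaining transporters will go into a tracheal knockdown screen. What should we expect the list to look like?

**Comments.** Membership of the sample rests on one marker, borrowed from a technique in which it never had to be exclusive. Markers are often shared, and whatever else carries one contributes data under the target's name. The protein MPP8, for example, serves as a proxy for the silencing complex HUSH, yet also sits on the genome with other partners. Its map therefore includes places where HUSH is absent.

Your proxy is btl, whose activity extends past trachea and midline into amnioserosa, lateral ectoderm and endoderm. Expect a list drawn from several tissues, with trachealess up only about twofold. A transporter from the developing gut could pass both filters, and you would waste crosses knocking it down where it isn't expressed.

Removing midline genes cannot make a btl sort tracheal. Please revise as follows.

1. Choose a different enhancer, or require two labels that share only trachea.
2. Inspect the exact constructs in entire embryos, at high gain and at all collected stages.
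3. Compare loose and strict gates by qPCR, covering trachea, every other fluorescent tissue and unlabelled mesoderm. Reject a label that enriches another tissue as strongly as trachea.
4. If enrichment remains weak, describe the list as coming from reporter-positive cells, and locate each transcript by in situ hybridisation before setting up crosses.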